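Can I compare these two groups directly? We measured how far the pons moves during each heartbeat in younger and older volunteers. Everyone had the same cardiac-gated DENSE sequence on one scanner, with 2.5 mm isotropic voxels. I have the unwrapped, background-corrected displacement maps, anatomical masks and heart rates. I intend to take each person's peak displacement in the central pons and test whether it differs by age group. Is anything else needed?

Your maps come from DENSE, which encodes displacement directly in the phase of the MR signal, so your plan is sound.

A 2.5 mm voxel would concern me if you were running phase-based optical flow on ordinary cine images. That technique deduces movement from changing intensities, and above about 1.8 mm it can overestimate displacement even when matrix size and smoothing in millimetres are matched. The suspected, untested explanation is that brightness fluctuations in voxels containing both tissue and cerebrospinal fluid get interpreted as travel. Your measurement never converts brightness into movement, so there is no reason to import that resolution limit or scale your values down.

Keep the masks clear of the fluid boundary, as you would for any DENSE analysis. Average the displacement vectors within the mask at each cardiac frame, then take the largest magnitude relative to the same cardiac reference point in everyone. Compare the groups with Welch's t-test, or with regression if you want to adjust for heart rate. Report the difference in millimetres with its confidence interval.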